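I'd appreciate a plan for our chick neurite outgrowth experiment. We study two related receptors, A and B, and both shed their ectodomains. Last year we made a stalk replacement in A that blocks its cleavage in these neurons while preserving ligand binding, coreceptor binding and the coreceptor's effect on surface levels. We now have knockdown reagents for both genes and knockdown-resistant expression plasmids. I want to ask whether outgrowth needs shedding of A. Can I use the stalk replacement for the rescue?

Go ahead with the construct you have. A replacement needs fresh mapping and screening when it is borrowed from a paralog, because it may miss the cut and disturb a partner. That is the difficulty with putting Robo1's Frazzled swap into fly Robo3. Your question concerns A, and you established resistance and coreceptor function for A itself in the same neurons.

Set up four conditions: control knockdown, A knockdown with empty vector, A knockdown with wild-type rescue, and A knockdown with the stalk variant. Aim for similar, near-endogenous expression of the two rescue proteins, and confirm knockdown and expression as you normally would. Measure neurite length blind to condition, repeat with independent neuron preparations, and treat the preparation as the unit of replication.

Check first that knockdown changes outgrowth and that wild type restores it. If the variant then rescues poorly, the result supports a role for shedding of A. If both rescue equally well, shedding of A is probably dispensable for outgrowth under these conditions.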